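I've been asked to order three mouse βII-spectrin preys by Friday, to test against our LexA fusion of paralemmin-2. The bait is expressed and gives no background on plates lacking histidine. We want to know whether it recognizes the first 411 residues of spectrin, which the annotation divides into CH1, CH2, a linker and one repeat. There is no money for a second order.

Dropping one domain at a time is tempting, but every prey with a whole CH2 would retain its first helix, which can nearly silence binding even without CH1. I need one that starts inside the domain.

I'll order 185–411, which lacks CH1 and that helix, then 169–411 to restore the helix, and 1–411 in case CH1 contributes. I'll compare them across 0–200 mM 3-aminotriazole, including low steps. Much stronger growth from 185–411 would suggest inhibition, provided the others are expressed and specificity controls show that the cut hasn't simply made it sticky.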